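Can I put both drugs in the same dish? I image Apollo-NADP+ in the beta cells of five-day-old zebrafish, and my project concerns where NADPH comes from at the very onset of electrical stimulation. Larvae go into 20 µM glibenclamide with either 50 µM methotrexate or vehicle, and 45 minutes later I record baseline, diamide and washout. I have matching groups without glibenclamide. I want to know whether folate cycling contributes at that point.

Yes, add them together as planned. Co-treatment becomes a problem when methotrexate is present through many hours of stress. Prolonged exposure can inhibit NAD kinase as well as folate cycling, which may stop the NADP+ pool from expanding and so hide a folate contribution. In an eight-hour experiment you would hold it back until the last hour.

Your larvae see methotrexate for only 45 minutes before imaging, which is already a brief exposure. Your question also concerns the onset of stimulation, so you have no reason to lengthen the stress or separate the additions.

Stagger the dishes so that every larva gets the same interval. Record five minutes of baseline, five of 10 mM diamide and ten of washout, and check that the diamide drops are similar between groups. Fit recovery with a free endpoint, then report both the time to half of each fish's own recovery and its final anisotropy minus baseline. If neither changes, conclude that you detected no contribution at 45 minutes. That leaves open what happens after longer stress.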